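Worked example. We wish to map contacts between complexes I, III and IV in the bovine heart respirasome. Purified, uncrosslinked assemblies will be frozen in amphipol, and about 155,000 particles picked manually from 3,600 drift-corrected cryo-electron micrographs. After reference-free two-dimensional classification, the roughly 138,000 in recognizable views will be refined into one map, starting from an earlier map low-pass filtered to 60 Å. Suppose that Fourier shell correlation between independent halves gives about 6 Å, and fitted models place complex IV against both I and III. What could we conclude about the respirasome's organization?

Single-particle reconstruction combines many noisy projections on the assumption that they show the same object. Features common to the particles reinforce one another, while parts that move are blurred and parts that are sometimes missing appear weak. Two-dimensional classification removes junk and groups similar views, but it is poor at separating differences in composition or conformation from differences in viewing angle.

Could these 138,000 particles be a mixture? That is likely for an uncrosslinked respirasome. Its complexes are held together by limited protein and lipid contacts, and complex IV is readily lost during purification. It contributes only about 0.2 MDa of roughly 1.7 MDa, so particles lacking it, or holding it in a shifted position, would still give recognizable views and align on complexes I and III.

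The 6 Å figure does not exclude this. Both random halves contain the same mixture, so they can agree well, with the larger complexes dominating the correlation. Complex IV could be much less well resolved. If it leaned toward I in some particles and toward III in others, the average could even suggest simultaneous contacts that few particles have. Filtering the starting map to 60 Å limits model bias, but does nothing to separate these states.

We could therefore conclude that, in the average structure, complex IV lies near both I and III. We could not yet conclude that the respirasome has one fixed arrangement, or that both contacts occur together in most particles.

To map the contacts, we should classify the same particles in three dimensions, including classification focused on complex IV, and refine each well-populated class separately. We should then report each class's share of the particles and the local resolution at its interfaces. Where that approaches 6 Å, we can identify neighboring subunits and helices, though not side-chain interactions.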